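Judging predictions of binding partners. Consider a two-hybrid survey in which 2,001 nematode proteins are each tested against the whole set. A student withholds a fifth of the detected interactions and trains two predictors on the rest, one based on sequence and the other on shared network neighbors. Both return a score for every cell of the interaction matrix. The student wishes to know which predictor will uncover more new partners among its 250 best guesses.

The matrix holds two populations: 2,001 self-pairs and 2,001,000 pairs of different proteins. Divide the positives in each population by its size to obtain the two base rates. The rate for self-pairs is commonly much higher, sometimes by a factor of tens. A predictor that favors them therefore earns high overall precision cheaply, and a repeat experiment upholds its success because the homodimers are real.

The student should begin by counting self-pairs in both lists of 250. Where both counts are small, correction will barely alter precision. The fair comparison excludes self-pairs and training pairs from the candidates and self-interactions from the withheld positives. Each predictor then supplies a new best 250, and precision and precision-recall area are calculated again. A ranking by the product of training degrees shows how much is achievable just by picking hubs.

Self-pairs form a second contest, with random selection and training degree as baselines. An advantage confined to that contest demonstrates skill at recognizing homodimers. Only an advantage among different proteins supports a claim about new partners.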